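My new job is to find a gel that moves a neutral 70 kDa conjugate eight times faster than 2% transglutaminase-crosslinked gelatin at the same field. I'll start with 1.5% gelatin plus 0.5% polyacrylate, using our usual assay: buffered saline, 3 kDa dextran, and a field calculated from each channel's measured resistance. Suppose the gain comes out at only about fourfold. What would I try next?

Most people would suspect that the more conductive blend sees a weaker field, but measuring every channel's resistance already accounts for that. I'm more bothered that the target concerns one molecule and the test uses a much smaller one. Porous materials each have their own relation between size and speed, so the gap between two of them can widen or close when the traveller changes.

My small dextran could flatter the plain gelatin, which probably sieves larger things, and also miss an advantage that large molecules have in the blend. I might spend weeks adding polyacrylate to a recipe that was already good enough.

The size trends in these two gels can run in opposite directions. At 70 kDa, mobility can be about half the 3 kDa value in gelatin, and one and a half times it in the blend. That would turn my fourfold into twelvefold. I can't bank on it, since the evidence across laboratories is inconsistent.

So I'd keep the recipe and change the tracer first. I'd put 3, 10 and 70 kDa dextrans through at least three channels of each gel, subtract the movement during an equal field-off period, and calculate the gain size by size. If the largest runs fastest, I'd check it for residual charge without presuming an artifact. I'd reformulate only if the 70 kDa gain also fell short of eight.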